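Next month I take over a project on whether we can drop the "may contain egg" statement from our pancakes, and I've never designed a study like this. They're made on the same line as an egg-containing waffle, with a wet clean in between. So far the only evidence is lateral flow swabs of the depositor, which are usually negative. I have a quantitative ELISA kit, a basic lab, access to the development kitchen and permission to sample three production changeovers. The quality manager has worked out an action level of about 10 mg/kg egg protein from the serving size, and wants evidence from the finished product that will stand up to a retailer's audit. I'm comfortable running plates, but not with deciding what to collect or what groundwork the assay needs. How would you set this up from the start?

I'd first show that your ELISA can measure egg in cooked pancake, then test the first product after three worst-case changeovers. Cooking can sharply reduce egg detection, so negatives mean little without that groundwork.

Start with the assay:

- Check that the kit suits cooked egg, and convert its units to total egg protein. Aim for a quantification limit of 1 to 2 mg/kg.
- Make egg-free pancakes in the development kitchen as blanks, and test the ingredients too.
- Dose pancake batter with waffle batter, diluted stepwise, to give about 2.5, 5, 10 and 20 mg/kg egg protein. Cook as in production, allowing for moisture loss.
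- Extract each level in triplicate on three days, alongside raw batter and spiked blanks. Aim for 50 to 150% recovery and a CV below 20%. If only cooked samples read low, try a kit with a reducing extraction or use an accredited lab.
- Work out recovery separately at each level. In cooked food it may fall at trace levels even when replicates agree, so a factor from egg-rich waffle could understate carryover. Use one factor only if recovery is flat, and otherwise interpolate between your dosed pancakes' readings.

Then sample each changeover, ideally after long waffle runs and with different crews:

- Collect waffle as a positive control, and pancake batter before it reaches shared equipment.
- Swab the cleaned depositor nozzles, seals, valves and pipe bends. Investigate those earlier positives now, since they may show where egg lodges.
- Take the first pancakes from every lane, then samples at about 5, 15 and 30 minutes, mid-run and the end. Add some after stoppages, which can dislodge residue.
- Homogenise about 100 g per sample, extract in duplicate and freeze the rest. Don't pool lanes or times, as that hides peaks.

Agree the pass criteria in writing beforehand. I'd aim for everything below the quantification limit, and require every sample to read below a separately prepared 10 mg/kg pancake, run alongside, by more than the measurement uncertainty. A failure means improving the clean and repeating all three changeovers.

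For the audit, check the retailer's policy first, have an ISO 17025 lab confirm some first-off samples, and specify routine swabbing and annual revalidation.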